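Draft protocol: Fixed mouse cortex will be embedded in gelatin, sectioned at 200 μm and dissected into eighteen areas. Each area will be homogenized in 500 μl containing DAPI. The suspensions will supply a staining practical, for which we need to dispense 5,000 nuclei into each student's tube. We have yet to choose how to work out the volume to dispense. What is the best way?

Comments: Handling so many little pieces invites cumulative loss. That probably explains why such preparations can yield 25-30% fewer nuclei than intact cortex, and why estimates of cells in the brain need calibration against an unsectioned hemisphere.

The loss may well occur here, but you are asking only what the finished suspension contains. Nuclei that went missing earlier are absent from both the counting chamber and the students' tubes, so an ordinary count gives the right volume.

1. Mix each suspension and count several aliquots in a haemocytometer.
2. Calculate the mean number of nuclei per microlitre, with no recovery correction.
3. Divide 5,000 by that concentration, mix again and dispense that many microlitres.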